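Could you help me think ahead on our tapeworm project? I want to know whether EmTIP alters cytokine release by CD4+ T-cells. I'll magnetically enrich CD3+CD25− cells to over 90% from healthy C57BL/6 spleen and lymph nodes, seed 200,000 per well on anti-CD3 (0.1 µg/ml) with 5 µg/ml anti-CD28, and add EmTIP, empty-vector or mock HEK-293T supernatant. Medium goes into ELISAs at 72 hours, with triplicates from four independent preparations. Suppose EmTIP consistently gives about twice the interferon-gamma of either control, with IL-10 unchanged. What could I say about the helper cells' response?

Reading a supernatant ELISA as a helper-cell response relies on the well containing essentially only CD4+ cells, because the assay pools everything secreted. Your selection, as described, doesn't provide that. CD3 is on both CD4+ and CD8+ T-cells, and removing CD25+ cells takes out regulatory and recently activated cells while leaving resting CD8+ cells. From C57BL/6 spleen and lymph nodes, roughly 35 to 45% of your T-cells will be CD8+, even at perfect CD3 purity.

That is easily enough to matter. With anti-CD3 and anti-CD28 and no polarising cytokines, mostly naive CD4+ cells make modest interferon-gamma over 72 hours, whereas CD8+ cells, especially the memory-like ones found in healthy mice, make it readily. If CD8+ cells supplied, say, 70% of the baseline, a roughly 2.4-fold rise in their output would double the total with no helper response at all. Residual NK cells could contribute too, although they are a much smaller concern. Unchanged IL-10 doesn't identify the source, and all four preparations would share the same ambiguity.

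The HEK-293T supernatant could also affect T-cells by itself, but a consistent increase over both empty-vector and mock supernatants makes ordinary conditioning or transfection effects an unlikely explanation.

You could therefore say that EmTIP-containing supernatant doubles interferon-gamma release from stimulated, CD25-depleted total T-cells without changing IL-10. You couldn't yet attribute that to helper cells or call it Th1 skewing, since CD8+ cells probably make much of the interferon-gamma. To answer your question, isolate CD4+CD25− cells, check for residual CD8+ and NK cells by flow cytometry, and repeat the ELISAs. Intracellular interferon-gamma staining with CD4 and CD8 gates in the present cultures would also show which cells respond. If your kit is actually a CD4 isolation kit and CD3 was only the purity marker, confirming CD4 purity would make the helper-cell reading reasonable.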